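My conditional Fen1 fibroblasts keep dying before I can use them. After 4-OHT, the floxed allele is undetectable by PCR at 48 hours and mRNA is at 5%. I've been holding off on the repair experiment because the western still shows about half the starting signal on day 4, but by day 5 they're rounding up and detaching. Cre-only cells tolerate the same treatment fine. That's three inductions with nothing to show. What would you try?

I'd try the repair experiment on day 3 without waiting for the band to disappear. With the allele gone, mRNA at 5% and death that Cre alone doesn't explain, the cells are behaving as though they have lost FEN1 function. A band can outlast enzyme activity, though this varies between systems and may not hold for FEN1. Check by measuring cleavage of a labeled 5′ flap oligo in daily extracts against diluted uninduced extract. Purified FEN1 should restore any lost activity.

A cross-reacting band near 43 kDa or a saturated blot could be understating the depletion. Rerun your existing lysates beside 100, 50, 25 and 10% loads of uninduced lysate, normalize to total protein, and probe with an antibody against a different epitope. If the dilutions barely differ, load less and shorten the exposure. If only the original antibody sees the remaining band, switch antibodies. Check which exons are floxed too, in case a shortened product could retain the epitope.

If both antibodies agree and activity persists, the next likeliest explanation is stable protein that stops being diluted as division slows. Induce at low density and keep the cells cycling, then blot a chromatin fraction to see whether the working pool falls sooner. Undeleted cells taking over is less likely given your PCR, but genotyping the day 4 sample would settle it.

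For the next induction, plate enough to assay repair at 48, 72 and 96 hours, with matched activity, lysate, viability and EdU samples. Include vehicle-treated floxed cells and 4-OHT-treated Cre-only cells, each with and without damage, because FEN1 loss alone can raise γH2AX and shift the cell cycle. Choose a readout that finishes within hours, such as alkaline comet recovery after an MMS pulse if you're studying base excision repair. Use the point with the lowest activity and viability above roughly 85 to 90%. Rescue with wild-type FEN1 would show that any defect is specific.

If no healthy window appears, try deleting and then holding the cells in low serum, since FEN1 loss is most harmful during replication, though you'll need to confirm that activity falls. Failing that, a degron-tagged FEN1 would let you remove it within hours, well ahead of cell death.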